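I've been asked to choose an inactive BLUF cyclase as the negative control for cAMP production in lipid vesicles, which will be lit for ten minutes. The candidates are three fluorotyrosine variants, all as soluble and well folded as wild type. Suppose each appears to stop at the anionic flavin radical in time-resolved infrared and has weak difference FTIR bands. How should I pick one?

Aggregation would normally be the concern with a modified control, but these proteins are soluble and folded. What bothers me is certifying ten minutes of silence from evidence about single excitations and light-induced change. A switch that seldom flips can end up mostly on if it's pushed constantly and resets slowly. One that starts on shows little change at all.

My vesicle lamp supplies the constant push, and any cyclase active in darkness would be subtracted out of the FTIR. Picking the flattest spectra could give me a control that makes cAMP, so I'd dismiss real signal as background.

Such a variant can retain roughly normal catalytic efficiency, probably through these routes, so I'll choose by turnover. I'll test each candidate beside wild type, dark and continuously lit, at several ATP concentrations including the one in the vesicles. I can couple pyrophosphate release to NADH oxidation at 340 nm, then verify with quenched reactions, adding the coupling reagents after illumination. A slight visible red shift under the lamp would count against a candidate, but the one I pick must show negligible turnover in both conditions.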